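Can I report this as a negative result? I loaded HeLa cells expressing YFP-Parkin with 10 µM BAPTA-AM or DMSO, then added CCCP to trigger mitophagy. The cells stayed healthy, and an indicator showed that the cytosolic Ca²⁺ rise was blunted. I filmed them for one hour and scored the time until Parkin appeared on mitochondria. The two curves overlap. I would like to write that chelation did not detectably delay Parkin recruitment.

Yes, that sentence fits your experiment, and you can keep your dose.

There is a known difficulty with 10 µM BAPTA-AM when the readout is the disappearance of mitochondria. The chelator can suppress general autophagy at that concentration, so mitochondria may persist simply because the shared disposal route has stalled. Anyone claiming a mitophagy-specific Ca²⁺ requirement from clearance data should first compare LC3-II with and without bafilomycin A1, and pick a dose that spares flux.

You scored the arrival of Parkin during the first hour. That follows PINK1 accumulation on depolarized mitochondria and comes before engulfment or lysosomal digestion. It does not need autophagic turnover, so a flux titration would not change your reading of these curves.

Go ahead with the usual analysis. Plot the fraction of cells with mitochondrial Parkin against time, calculate the half-time for each independent experiment, and report the difference between treatments with its confidence interval. Include your viability and indicator data, state the loading conditions, and keep the conclusion about recruitment, as you have proposed.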